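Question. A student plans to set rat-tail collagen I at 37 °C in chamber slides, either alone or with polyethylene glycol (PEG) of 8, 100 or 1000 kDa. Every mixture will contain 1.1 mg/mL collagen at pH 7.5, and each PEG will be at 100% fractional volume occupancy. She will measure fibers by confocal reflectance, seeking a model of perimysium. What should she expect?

Model answer. Unequal dilution of the collagen is no concern, since its final concentration is the same throughout.

What varies is the size of an additive that takes up a fixed share of the space. Filling space encourages other molecules to associate, but long chains can also make a liquid viscous and slow their encounters. Equal occupancy therefore needn't give equal structures.

The outcome can't be deduced from this alone. One might predict that crowding would start more fibers and give a finer mesh, but in this system it enlarges them. Anyone choosing the biggest polymer to get the biggest fibers would end up with something closer to kidney than perimysium.

She should expect long, thick bundles with 8 kDa PEG, intermediate fibers with 100 kDa, short microfibers with 1000 kDa, and the finest mesh without PEG. The decline with polymer size is possibly due to viscosity. For perimysium she should choose 8 kDa, whose bundles even gelation at 4 °C doesn't equal. She should mix 2.25 mg/mL neutralized collagen 1:1 with roughly 400 mg/mL PEG in PBS, incubate for one hour at 37 °C, and wash twice before imaging.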